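How long should you wait before believing a negative result? Some rats offered nicotine for pressing a lever take plenty without preferring that lever to a dummy. They discriminate later, when each infusion costs more presses, possibly because carelessness no longer pays. Dismiss them after early training and you undercount the learners.

Or take cells given illudin S, which damages DNA. Straight after treatment, a sensitive mutant copies its DNA almost normally. Three hours after washout the slowing is clear, probably because the drug must first be activated. Both verdicts go wrong by being delivered before the subject has had time to respond.

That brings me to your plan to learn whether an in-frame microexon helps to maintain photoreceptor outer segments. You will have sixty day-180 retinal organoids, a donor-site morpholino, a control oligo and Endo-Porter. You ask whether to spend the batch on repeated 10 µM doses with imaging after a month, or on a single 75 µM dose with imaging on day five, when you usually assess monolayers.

Your day five corresponds to the end of early training, or to the measurement straight after the drug. Outer segments would probably look unchanged, and you might call the exon unimportant. Any damage that you did see could come from the high dose itself. Unlike the illudin experiment, though, yours benefits from further treatment during the wait.

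Please take the longer route. Skipping in mature retinal organoids can mount for weeks: think of a third of transcripts at week four from one 10 µM dose, and over half from weekly doses, though few data lie behind those figures. Toxicity starts rising at 25 µM. Give both oligos weekly at 10 µM, record your medium changes, and image at four weeks or later. If skipping is still modest, give it more weeks and more doses first.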